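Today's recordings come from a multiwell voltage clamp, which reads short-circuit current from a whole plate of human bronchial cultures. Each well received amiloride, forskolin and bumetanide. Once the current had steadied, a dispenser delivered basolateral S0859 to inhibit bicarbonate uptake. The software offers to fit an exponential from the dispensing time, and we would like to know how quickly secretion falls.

Each trace arises as the sum of every current crossing the epithelium. In these cells, S0859 evokes a small, brief rise as well as a modest decline. The rise survives CFTR block and is inhibited by CaCCinh-A01, which suggests calcium-activated chloride channels, although that evidence is pharmacological and thin. Fit from the dispensing time and you risk a false delay and a distorted time constant.

So reserve matched wells for the same additions with CFTRinh-172 present, and compare S0859 with vehicle. If a rise appears, you have three choices. You can exclude it, starting your fit after it ends. You can suppress it with apical CaCCinh-A01, provided you confirm that the rise disappears and the CFTR current is spared. Or you can subtract the baseline-corrected blocked trace as an approximation, but only if it returns to baseline. In some preparations S0859 lowers current even without CFTR, and you would be subtracting real inhibition.

Then fit I(t) = I∞ + A·exp(−t/τ), with plateau I∞ and amplitude A, and check that a later start gives the same τ.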